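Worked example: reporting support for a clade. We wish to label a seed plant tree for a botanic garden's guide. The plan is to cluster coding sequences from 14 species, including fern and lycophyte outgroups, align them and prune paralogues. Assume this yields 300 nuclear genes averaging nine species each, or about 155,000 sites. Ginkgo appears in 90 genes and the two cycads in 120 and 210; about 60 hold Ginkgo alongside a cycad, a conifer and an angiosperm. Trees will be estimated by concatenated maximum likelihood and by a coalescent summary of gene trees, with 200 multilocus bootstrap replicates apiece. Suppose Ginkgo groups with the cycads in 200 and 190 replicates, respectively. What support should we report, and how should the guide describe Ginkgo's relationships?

Let's imagine that the guide turns out to be wrong despite both high bootstrap values, and work backwards. Resampling tells us whether our data give a consistent answer, so the culprit would have to be a bias that every replicate inherits.

We might first suspect the gaps in the matrix. Ginkgo is missing from 210 of our 300 genes, and a patchy matrix can favour a grouping that few genes actually test. However, about 60 genes contain Ginkgo, a cycad, a conifer and an angiosperm, which is the quartet we need. At roughly 500 sites each, that gives us about 30,000 relevant sites. The other genes mostly say nothing about this branch. To mislead us, gene presence would have to be tied to a particular history, and nothing here suggests that.

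Next we can look at paralogue pruning. If Ginkgo and the cycads kept one copy of an ancient duplicate while conifers kept the other, both methods could unite them falsely. That may happen in a few families, but it would have to recur in the same direction across many. A handful of extreme genes can sway concatenation, whereas they have much less influence on a coalescent summary, and ours still gives 95%.

Finally, we could worry that distant outgroups or fast lineages distort the tree, leaving the slowly evolving Ginkgo and cycads together by default. This is the hardest bias to exclude, but we have angiosperms as a nearer reference, likelihood accommodates unequal branch lengths, and the grouping matches the prevailing view from nuclear data.

So we report 100% bootstrap support from concatenation and 95% from the coalescent analysis, each from 200 replicates, noting that about 60 genes directly inform the placement. The guide can say, "Ginkgo is the sole survivor of an ancient lineage, and DNA evidence strongly supports the cycads as its closest living relatives."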